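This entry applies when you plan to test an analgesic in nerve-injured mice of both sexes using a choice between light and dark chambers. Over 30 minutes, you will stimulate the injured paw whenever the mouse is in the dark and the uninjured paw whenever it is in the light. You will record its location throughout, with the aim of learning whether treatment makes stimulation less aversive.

Examine each sex's vehicle group before combining any data. Males move increasingly toward the light, while females can show no detectable rise, so pooling could mask part of a drug's effect. This is known for C57BL/6J mice 11 days after spared nerve injury, using 1 g every 15 seconds. Check for it under other conditions.

1. Set group sizes from pilot variability. Vehicle males gain about 15 percentage points, and even a 50% reduction can escape a small group.
2. Plot every vehicle mouse's percent time in light in six five-minute bins, by sex, and inspect the first bin. Totals can hide differences in starting point and trend.
3. Calculate shift = last bin − first bin. Pass a sex if the lower confidence limit of its mean vehicle shift exceeds zero. Passing shows that there is a rise to reduce, without identifying its cause.
4. In a passing sex, report drug shift minus vehicle shift with a confidence interval. This tests treatment directly, although shifts are not validated as a better measure of aversion.
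5. Compare sexes through the sex-by-bin interaction in a repeated-measures mixed model, because two endpoints can miss a difference in trajectory.
6. Run unstimulated injured mice before saying that either sex does or does not avoid stimulation, since exploration or habituation might shape either curve. A clearly larger shift with stimulation supports avoidance. If you find one, measure subsequent shifts against these controls.
7. If stimulation adds no clear shift, first try 4 g every 10 seconds, with prior training of two five-minute confinements per chamber. This works for females with inflammatory pain but remains unestablished for nerve injury. Watch the uninjured paw, which the heavier filament may also hurt.
8. Pool when both sexes show avoidance against controls and have comparable starting preferences, shifts and drug responses, since the average then represents both. In all other cases, analyze separately. Show the data for a sex that fails step 3, and enter its drug effect as inconclusive.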